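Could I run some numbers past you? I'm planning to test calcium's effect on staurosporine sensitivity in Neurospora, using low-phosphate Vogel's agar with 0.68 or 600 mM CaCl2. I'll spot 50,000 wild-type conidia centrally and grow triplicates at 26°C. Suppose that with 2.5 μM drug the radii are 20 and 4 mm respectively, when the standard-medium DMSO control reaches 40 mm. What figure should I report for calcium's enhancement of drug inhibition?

Against the 40 mm control, the radii give 50% and 90% inhibition, suggesting an enhancement of 40 percentage points. That calculation assumes that both test media would support 40 mm of growth without drug.

Calcium chloride does more than supply calcium. At 600 mM, nearly 900 times the standard level, it contributes roughly 1.5 osmoles per litre and 1.2 M chloride. Osmotic and ionic stress on that scale is likely to slow germination and hyphal extension substantially. It can also precipitate the limited phosphate and lower the pH by binding the citrate in Vogel's medium. Low phosphate may itself alter growth, so the standard-medium control is not strictly valid for either plate. DMSO, if matched and dilute, should matter little.

The required size of these effects is easy to calculate. If the drug-free low-calcium colony reaches 40 mm and the drug-free high-calcium colony only 8 mm, staurosporine halves growth in both and there is no enhancement. A high-calcium control of 20 mm would mean 80% inhibition, while one below 8 mm would mean protection. Severe slowing is entirely plausible at this concentration.

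No enhancement figure can therefore be reported from these numbers, and 40 points would probably overstate it. DMSO-only plates are needed on each low-phosphate medium, read at the same time, preferably as extension rates. Inhibition is then one minus the drug-to-DMSO ratio within each medium, and enhancement is the difference between those values. Attributing it to calcium also calls for an osmotically matched sorbitol or salt control and a lower calcium series, such as 5 to 20 mM.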